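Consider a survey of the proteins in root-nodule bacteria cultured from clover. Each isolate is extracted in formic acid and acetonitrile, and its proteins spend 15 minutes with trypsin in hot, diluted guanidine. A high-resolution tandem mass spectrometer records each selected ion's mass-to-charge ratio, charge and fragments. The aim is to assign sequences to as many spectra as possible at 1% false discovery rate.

If trypsin cuts sites independently with probability p, roughly (1 − p)³ of peptides retain three or more uncut sites. Brief, hot digestion can make p small, and below about 0.2 those peptides become the majority. A search allowing two missed cleavages can never report them.

Their masses remain observable, so plot M = z × (m/z − 1.0073) for all fragmented ions. If many exceed 3,000 Da, admit about 6,000 Da, with corresponding lengths and charges. Because this model is idealized, sweep limits from two to five or beyond, and keep the smallest near the plateau in identifications.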